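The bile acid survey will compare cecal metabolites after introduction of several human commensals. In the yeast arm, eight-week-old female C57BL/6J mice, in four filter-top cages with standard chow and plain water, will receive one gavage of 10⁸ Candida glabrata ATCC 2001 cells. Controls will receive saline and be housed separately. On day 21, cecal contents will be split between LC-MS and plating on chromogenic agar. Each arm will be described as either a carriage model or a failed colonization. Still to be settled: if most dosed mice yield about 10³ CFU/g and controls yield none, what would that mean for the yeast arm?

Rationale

A count of 10³ CFU/g corresponds to a few hundred viable yeast in a cecum holding about 0.3 g. Against a dose of 10⁸, the first question is whether these could be leftover inoculum. Mouse gut contents turn over within hours, and even a conservative tenfold loss per day would remove the dose in little more than a week. Recovery on day 21 therefore implies replication or sustained retention. Coprophagy may contribute, but mice reingest only part of their output, so passive recycling is unlikely to bridge three weeks.

The count must also be distinguishable from nothing. Homogenizing 100 mg in 1 mL and plating a tenth would give about ten colonies. That is imprecise for one animal but convincing when repeated across most dosed mice against blank control plates. Resident or chow-derived yeasts are an unlikely source, since controls share the strain and diet, and the chromogenic agar provides a further check on colony type.

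The low level is itself unsurprising. These mice have an intact bacterial community and receive no antibiotics, conditions under which Candida is strongly restricted. Whether it persists at all in such mice varies between laboratories, with some finding clearance well before day 21. Requiring the burdens reached in antibiotic-treated animals would apply the standard of a different model, and adding antibiotics to reach them would disrupt the bacteria that generate secondary bile acids.

Abundance does bear on interpretation of the LC-MS data. A thousand yeast per gram live among roughly 10¹¹ bacteria, amounting to about a millionth of the microbial mass even after allowing for their larger cells. Direct conversion of a measurable share of the bile acid pool is improbable, although indirect effects remain possible. An unchanged profile would thus describe this burden only, and would have no bearing on whether the organism persisted.

On the stated result, the yeast arm will be described as a low-level carriage model, with the day 21 counts and proportion of positive mice reported. Confidence in that classification is reasonably high, and the design stands as written.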